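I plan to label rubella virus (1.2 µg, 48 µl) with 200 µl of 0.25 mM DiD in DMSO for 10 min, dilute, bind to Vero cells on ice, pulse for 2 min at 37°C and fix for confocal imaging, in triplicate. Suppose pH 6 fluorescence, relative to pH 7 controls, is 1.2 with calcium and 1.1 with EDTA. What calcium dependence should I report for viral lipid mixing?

The virion's first experience is the addition of 200 µl of DMSO to 48 µl of aqueous sample, which leaves it in about 81% DMSO for ten minutes. A few percent would usually be tolerated, but this concentration is expected to disrupt the envelope and denature E1. Later dilution will not rebuild a fusion-competent particle.

It also meets 50 nmol of DiD, against roughly 0.4 nmol of viral lipid, assuming lipid is about a quarter of its mass. On dilution, this roughly hundredfold excess of insoluble dye will form aggregates with the viral debris. These can stick to cells on ice and transfer dye during warming or fixation. By the two-minute pulse, little of the fluorescent material is likely to be functional virus, so ratios of 1.2 and 1.1 could reflect nonspecific transfer or imaging variation.

No calcium dependence, or independence, should be reported from these values. If 200 µl is a slip for 2 µl, labelling would be at a reasonable 4% DMSO and 10 µM DiD. The experiment should use about that volume, remove free dye, confirm retained infectivity and detergent dequenching, and include a dye-only control. Calcium and EDTA can be compared once pH 6 with calcium gives a clear increase.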